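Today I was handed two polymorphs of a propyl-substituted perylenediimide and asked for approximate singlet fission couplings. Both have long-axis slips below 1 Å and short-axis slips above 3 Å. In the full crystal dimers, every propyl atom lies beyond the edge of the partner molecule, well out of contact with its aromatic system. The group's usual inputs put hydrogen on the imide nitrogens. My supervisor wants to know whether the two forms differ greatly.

Do I need the propyls? I would if they lay over the neighbour's π core, as tends to happen with about 3 Å of long-axis slip and little sideways offset. Deleting them could then change a coupling up to about twofold, and I would keep at least ethyl.

Here the chains are clear of the partner in both forms, so trimming removes no contact with the core. Hydrogen caps will serve for the estimates requested. I will use the usual inputs, preserve the crystal slips and spacing, and compare the couplings.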